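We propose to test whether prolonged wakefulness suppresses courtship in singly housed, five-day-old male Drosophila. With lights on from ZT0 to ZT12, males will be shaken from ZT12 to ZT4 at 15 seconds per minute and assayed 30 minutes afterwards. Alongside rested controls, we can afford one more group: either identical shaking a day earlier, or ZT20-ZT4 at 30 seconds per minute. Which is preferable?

Review: One option matches the amount of disturbance but not its recency. When a control has time to recover, temporary side effects fade, and their presence in the treated group is mistaken for the effect of interest.

Males shaken a day earlier can recover from mechanical stress as well as sleep loss. Their vigorous courtship would seem to acquit the shaker without doing so.

Take the second option. Keep your sixteen-hour treatment, which impairs courtship severely, whereas ZT16-ZT4 reduces it and ZT12-ZT0 barely changes it, for reasons still unsettled. Eight hours at double the rate supplies the same 240 minutes of shaking. Stop both groups at ZT4 and test them together. Expect much more courtship after the shorter window, which would implicate prolonged sleep loss.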